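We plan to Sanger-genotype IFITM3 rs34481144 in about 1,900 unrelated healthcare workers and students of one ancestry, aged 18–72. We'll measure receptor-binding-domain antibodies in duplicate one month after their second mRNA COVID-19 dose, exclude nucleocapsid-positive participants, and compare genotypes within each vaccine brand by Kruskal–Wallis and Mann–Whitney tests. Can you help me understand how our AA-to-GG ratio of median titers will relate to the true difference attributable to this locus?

Your assay responds to antibody binding the receptor-binding domain, whether vaccination or infection induced it. Nucleocapsid screening will miss some earlier infections, but a small number of boosted participants barely moves a median, and they would need to cluster by genotype to bias the ratio much. An assay ceiling could hide a difference if the medians approached it, so dilute and rerun above-range sera as usual.

Age, sex and body mass index also affect titers. However, this autosomal genotype is fixed at conception, and in unrelated people of one ancestry it should be nearly independent of them. With roughly a hundred or more people per homozygous group, chance age gaps would be around a year or two, shifting titers by only a few percent. If the locus did nothing, you would see a ratio near one, with sampling scatter.

Your AA-to-GG ratio should therefore be an approximately unbiased estimate of the true fold difference at one month for each brand. Expect uncertainty of roughly 15–25%, and more for a sparsely used brand, and bootstrap an interval because the rank tests won't supply one for the ratio. The estimate covers the locus, including linked variants, so it won't single out rs34481144 as causal.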